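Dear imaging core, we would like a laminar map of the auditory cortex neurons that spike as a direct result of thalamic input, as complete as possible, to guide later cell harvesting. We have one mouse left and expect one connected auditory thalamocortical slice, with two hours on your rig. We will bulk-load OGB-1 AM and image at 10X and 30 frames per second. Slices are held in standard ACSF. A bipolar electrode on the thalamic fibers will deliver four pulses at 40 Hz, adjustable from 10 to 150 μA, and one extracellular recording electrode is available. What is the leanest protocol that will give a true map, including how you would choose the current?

A frame lasts 33 ms, pulses arrive every 25 ms, and an intracortical synapse adds only a few milliseconds. The calcium signal then persists for hundreds. Imaging therefore cannot separate directly driven spikes from those relayed by neighbors. In standard ACSF, this train can ignite network bursts that recruit many more cells than the thalamus does, often reliably enough to survive averaging.

Lowering the current avoids bursts but recruits fewer thalamic axons, sacrificing completeness. Blocking AMPA receptors removes the wanted input too. Raising calcium and magnesium together largely preserves monosynaptic transmission while making recurrent recruitment harder, which permits stronger stimulation. The cost is a higher spike threshold and the loss of some marginal cells. The extracellular electrode supplies the missing time resolution, distinguishing early, fixed-latency responses from late, variable activity.

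Strong stimulation also risks antidromic firing of deep corticothalamic neurons. Those cells will still respond under glutamate blockade, which must come last because washout is slow. Twenty minutes of equilibration, fifteen of titration, ten per field and twenty for blockade fit within two hours. A 10X field spans roughly the cortical depth, and brief acquisitions keep bleaching modest.

Map in ACSF containing 4 mM calcium and 4 mM magnesium, recording in layer 4. Step upward from 10 μA until the early response plateaus, staying below any current that evokes late bursts. Image twenty trains 30 seconds apart, keeping cells that respond repeatedly in burst-free trials. Finally, repeat in DNQX and APV and exclude persistent responders. The map should be predominantly direct, with reasonable confidence, but will probably undercount weakly driven cells.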